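A band at about 12 to 15 kilodaltons marks the mature, cut form of the protein GDF15. Mutate the cutting site and it ought to vanish. In some cell lines it does fade, but Caco-2 cells keep releasing it, possibly by cutting nearby. So an engineered block can hold in one cell type and fail in the next.

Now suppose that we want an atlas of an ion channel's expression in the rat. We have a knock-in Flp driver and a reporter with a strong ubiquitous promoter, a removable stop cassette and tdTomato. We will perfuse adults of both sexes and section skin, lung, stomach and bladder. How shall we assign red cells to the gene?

Our cassette corresponds to the mutated site, and every cell type in the rat is another host in which it might fail. Wherever it does, we would credit the channel with expression that it never had.

For this rat, that is only a suspicion. But the mouse reporter Ai65F can make tdTomato without Flp in tracheal, bladder and gut vessels while lung vessels stay dark. The reason is unknown, and in that mouse we treat red visceral vessels as probable background.

So section all four organs from reporter-only rats, with matched copy number, staining and exposure. Leave shared labeling off the atlas, and don't explain it by embryonic expression. Then look for transcripts in the dark cells of each organ, because a cross can serve one tissue well and miss most expressing cells in another.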